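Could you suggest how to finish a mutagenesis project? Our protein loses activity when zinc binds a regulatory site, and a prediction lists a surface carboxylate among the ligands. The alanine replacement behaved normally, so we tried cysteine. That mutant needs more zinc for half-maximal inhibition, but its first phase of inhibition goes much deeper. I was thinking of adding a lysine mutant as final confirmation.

A lysine shift would not confirm the contact, because charge acts beyond bonding distance. Nor does your cysteine result, because a new thiol may bind zinc differently and change what it does. Your most direct test was alanine, and it says inhibition does not need this carboxylate. I would spend the remaining effort as follows.

1. Reopen the prediction. Examine different conformations and list other water-accessible candidates, particularly on uncertain loops.

2. Replace each with alanine, keeping only well-expressed, correctly localized, active proteins.

3. Run submicromolar to millimolar zinc curves beside wild type and a mutant without an essential ligand, which shows the low-affinity background.

4. Compare one- and two-component fits. Record both the high-affinity IC50 and the fraction inhibited in that phase, since potency can fall while depth increases.

5. Seek a structure containing zinc before naming the ligand.

Meanwhile, describe the contact as questionable. It remains possible, as a site can sometimes manage with one ligand fewer. Findings differ among groups, so test this reading by seeing whether structural distances agree with your new mutants.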